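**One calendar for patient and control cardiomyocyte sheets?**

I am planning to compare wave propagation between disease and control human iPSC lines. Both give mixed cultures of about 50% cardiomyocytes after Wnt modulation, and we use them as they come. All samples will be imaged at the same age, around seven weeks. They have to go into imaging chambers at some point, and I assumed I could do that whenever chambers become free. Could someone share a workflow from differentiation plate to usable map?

**Accepted answer**

Move both lines into their chambers on the same differentiation day, between days 12 and 18, and do all the remaining ageing there. Matching the age at imaging is not enough, because age at dissociation has its own effect. Mixed cultures split later than roughly day 20 can fail to knit back together, so whichever line waited longer for chambers could acquire a convincing but false conduction phenotype.

For preparation, aim for day 15, provided the wells are contracting in unison. Set aside intact wells from each line. Give the others a gentle TrypLE treatment of about 5 minutes at 37°C, and seed Matrigel-coated chambers using RPMI/B27 supplemented with 10 µM Y-27632. Propagation takes around a week to come back, so never image sooner than 10 days afterwards. For day 49, your cells will spend 34 days in the chambers.

For validation, rely on mapping, since a fragmented sheet can still have normal action potentials, sarcomeres and connexin 43 staining.

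1. Stimulate at 60 bpm and then 100 bpm, where weak connections are more likely to show. Look for one unbroken wave per stimulus.
2. At the faster rate, choose two regions of equal area, separated by 10 mm or more in the direction of travel. Shift their calcium traces until the first peaks coincide, then compute the correlation. Values under 0.8 suggest disorder, although noisy recordings also score low, so adjust the threshold using your controls.
3. Measure conduction velocity and the fastest captured rate alongside each line's intact, equally old wells.
4. Inspect a per-pixel amplitude image for a joined, branching network. Separate patches suggest poor connectivity.

Support for this timing is narrow, and it has not been established for purified cells or other dissociation methods. Before the main experiment, try days 14, 18 and 24 with each line, and image them all on day 49.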